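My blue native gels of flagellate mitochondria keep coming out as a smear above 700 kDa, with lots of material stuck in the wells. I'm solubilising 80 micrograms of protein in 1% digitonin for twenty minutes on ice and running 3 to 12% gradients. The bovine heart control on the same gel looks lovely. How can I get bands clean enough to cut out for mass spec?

Most likely you have too little digitonin per protein: 1% in 20 microlitres is only 2.5 g/g. The bovine control clears the gel and buffers.

1. Compare 4, 6 and 8 g/g digitonin with 2 g/g dodecyl maltoside, using 50 micrograms per lane. Spin at 20,000 g for 30 minutes at 4 °C, then add G-250 to the supernatant at a quarter of the detergent mass.
2. If every lane smears or the extract is viscous, suspect DNA and pretreat with Benzonase and 2 mM magnesium.
3. If smearing persists, remove salt and contaminating membranes with a Percoll gradient and low-salt washes.

For mass spec, dodecyl maltoside often gives the cleanest bands, though you lose most supercomplexes. An NADH/NBT activity stain on a neighbouring lane helps locate complex I.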